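A biochemist fishing for binding partners naturally assumes that cold and protease inhibitors protect the bait protein. Yet a shortened bait can be destroyed during hours in cell extract, possibly by the proteasome, while the full-length version survives. The missing segment then looks essential for binding.

Crystallographers meet something similar. A protein carefully separated into single and paired molecules can drift back into a mixture in the refrigerator and stop crystallising, so each fraction is best used at once. In both fields, the measurement describes what the sample became while it waited.

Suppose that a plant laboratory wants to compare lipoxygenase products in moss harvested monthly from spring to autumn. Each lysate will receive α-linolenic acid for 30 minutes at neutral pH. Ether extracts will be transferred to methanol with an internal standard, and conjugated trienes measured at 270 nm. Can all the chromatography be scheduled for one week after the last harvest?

That schedule makes the spring samples the oldest, so any slow reaction will masquerade as a seasonal trend. The vulnerable component, like the shortened bait, would be a 15,16-epoxytriene. With another lipoxygenase, this compound apparently withstands such incubation and extraction, far outliving its relative leukotriene A4. Methanol gradually converts it into equal amounts of two 9-methoxy-16-hydroxy acids. Whether moss extracts contain it is unknown, but if so, spring could seem to have products of its own. Unlike protein pairing, this change won't reverse.

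Analyse each harvest promptly, then, unless storage has been validated. To test it, split a pilot extract three ways: run one portion fresh, and hold the others in methanol and dry acetonitrile under argon at −80°C for the longest intended delay. A pair growing only in methanol would indicate surviving epoxide. Batch the runs only if the acetonitrile portion matches the fresh one.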